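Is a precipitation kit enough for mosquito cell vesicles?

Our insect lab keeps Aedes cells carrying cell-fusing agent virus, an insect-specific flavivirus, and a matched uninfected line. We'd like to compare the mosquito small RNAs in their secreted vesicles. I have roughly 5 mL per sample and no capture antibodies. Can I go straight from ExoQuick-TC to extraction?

The kit will also collect virus, costing you reads and possibly adding mosquito RNA that you would mistake for vesicle cargo. Try destroying the virions first. Flavivirus particles can come apart at a temperature that vesicles survive, letting RNase reach their contents.

For both lines, clear the medium at 5,000 × g for an hour at 4°C. **Put in RNase A at 1 U/mL before heating for an hour at 56°C.** Skip the enzyme and you can have noninfectious material that still contains viral RNA. Avoid detergent, which would open vesicles too. Next, spin at 3,000 × g for 15 minutes at 4°C and use your kit on the supernatant. Remove all the liquid and put strong denaturant straight onto the pellet.

This is borrowed from West Nile work in human cells, so your system needs testing. Compare no treatment, heat only, and the combination by RT-PCR and an infectivity assay suited to your virus. Also check by microscopy and host RT-qPCR that insect vesicles withstand it.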